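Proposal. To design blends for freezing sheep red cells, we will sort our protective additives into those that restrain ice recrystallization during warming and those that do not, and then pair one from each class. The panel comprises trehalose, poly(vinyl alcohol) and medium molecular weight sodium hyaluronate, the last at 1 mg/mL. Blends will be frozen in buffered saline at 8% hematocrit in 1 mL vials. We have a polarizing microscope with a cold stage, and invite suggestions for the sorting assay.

Review. This scheme gives each ingredient a label and expects it to hold inside a mixture. Activity, however, can depend on a substance's surroundings, and a label earned in a simple solution may be wrong where it is used.

The customary assay would test each additive in saline, whereas your vials also contain cells. Hyaluronate can appear inactive in that assay while reducing grain size by over a third among sheep red cells at your density. The evidence is narrow and says nothing about the other two additives. Still, you could put hyaluronate in the wrong class and pair two inhibitors in the belief that their actions were different.

I recommend a splat assay in which no additive is classed as inactive until it has been tested with cells. For each, prepare saline with and without the protective dose, and washed cells at 8% hematocrit with and without it. Let 6 μL fall about 1.5 m onto a slide at −78 °C, hold at −8 °C for 20 minutes, and measure the ten largest crystals per field in at least three independent replicates. Assign classes from additive plus cells against cells alone, and use the cell-free pair to mark which inhibitors depend on cells.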